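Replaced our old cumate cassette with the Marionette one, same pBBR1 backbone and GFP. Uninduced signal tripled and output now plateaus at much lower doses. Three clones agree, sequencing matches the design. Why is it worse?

My best bet is the repressor itself. Marionette's CymR^AM carries S110G and A171V, which on pBBR1 raise leak and make it respond at lower doses, even in E. coli. Restore both Ser110 and Ala171, keeping P_CymRC and the rest of the codon-optimized cassette. That can be tighter than even the canonical circuit, though host and copy number may change the ranking.

Too little CymR could also explain both symptoms, since Marionette's sensors were tuned in E. coli, with plasmid versions on p15A. Check that your design includes cymR with its own promoter, since Marionette strains supply it from the chromosome.

It may also be no worse at all, as a stronger promoter or different leader can raise both baseline and maximum. Less likely, that higher output is hitting a detector or cellular limit.

To distinguish these, run both cassettes and the revertant side by side with zero and twofold steps from 0.5 to 500 µM cumate. Read at matched exponential OD and one unsaturated gain, and subtract the signal from GFP-free cells. If the maximum also tripled, fold induction is intact, so use lower doses and weaken the GFP RBS if baseline matters. If fold induction fell and reverting doesn't restore it, try two or three stronger promoters or RBSs on cymR, which should cut leak and push the curve toward higher doses. If growth slows at the plateau, reduce GFP translation.

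Should tuning fail, go back to the old cassette, which already suits your setup.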